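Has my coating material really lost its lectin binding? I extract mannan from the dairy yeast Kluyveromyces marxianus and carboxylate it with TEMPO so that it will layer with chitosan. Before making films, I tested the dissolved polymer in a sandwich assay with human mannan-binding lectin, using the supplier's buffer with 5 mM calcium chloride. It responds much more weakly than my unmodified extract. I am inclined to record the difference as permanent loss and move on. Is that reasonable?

Some of that loss may be reversible. This lectin can under-read carboxylated mannan at 5 mM calcium, despite calcium far exceeding the carboxylates, while 30 mM or higher can bring partial recovery. The evidence covers only one mannan type, so test yours. Run dilution curves of both materials at 5, 30 and 100 mM CaCl₂ in Tris saline, washes and detection included. Subtract matching blanks, then divide modified by unmodified concentration at equal, unsaturated signal. Extend the series until that ratio levels off, and count only the remaining difference as beyond rescue by calcium.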